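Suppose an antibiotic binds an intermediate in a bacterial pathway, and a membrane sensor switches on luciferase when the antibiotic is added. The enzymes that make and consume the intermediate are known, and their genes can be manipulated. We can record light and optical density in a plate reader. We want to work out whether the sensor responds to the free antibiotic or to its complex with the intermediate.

Most people would first overproduce a consuming enzyme and look for less light. Writing out the signal shows why that is inconclusive.

For drug concentration D, target abundance T and dissociation constant Kd, the complex at low occupancy is C ≈ DT/Kd. If the sensor is half activated at C = K, the reading is

L = B + A/(1 + (K/C)^h),

where B is baseline, A is output range and h is slope. Substituting for C gives

L = B + A/(1 + (EC50/D)^h), with EC50 = K·Kd/T.

At one dose, a smaller T and a smaller A both reduce L. Overproduction can halve A through general effects that leave growth and viability normal. The informative quantity is therefore EC50, and the procedure follows.

1. Raise T by deleting the main consuming enzyme, which may work more cleanly than depletion. Use a pathway model, if available, to spare neighboring intermediates.

2. Measure light per OD at an early steady state, across subinhibitory doses reaching the plateau where possible. Include zero drug to see whether target alone signals.

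3. Compare raw plateaus, then remove A and B by calculating y = 100(L − minimum)/(maximum − minimum) for each strain.

4. Fit y = 100/(1 + (EC50/D)^h). Test shared against separate EC50 values with an extra sum-of-squares F test.

5. Repeat with a drug activating this sensor through another target, and with a related sensor. T is absent from their equations, so their curves should stay put. These controls are decisive, because severe depletion could also lower a plateau. An inactive enzyme cannot replace them, since catalysis itself may disturb the pathway.

6. Complement the deletion. If the sensor controls its own production, retest it under an independent promoter.

A drug-specific shift with unchanged shape supports target dependence, without proving binding. Lower plateaus across drugs with overlapping scaled curves indicate a general effect. Support comes from one organism with modeled pools, and other laboratories report mixed outcomes. Check that your pool actually changes, by measuring it if possible.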